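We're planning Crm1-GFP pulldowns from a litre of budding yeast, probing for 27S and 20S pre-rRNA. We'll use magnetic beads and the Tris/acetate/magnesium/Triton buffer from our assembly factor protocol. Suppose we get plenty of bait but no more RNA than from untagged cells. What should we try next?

You need binding to persist through extraction, and conditions that spare one component can strip another. Even reputedly gentle Accutase, used warm to detach macrophages, lowers their CD11b staining, probably by clipping the protein. Your trusted buffer could similarly make loaded Crm1 look empty.

In fact it can lose every Crm1-associated pre-rRNA, including 35S. Split one extract and compare it with 25 mM sodium phosphate (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF, 0.1 mM vanadate and 0.2% NP-40, plus protease and RNase inhibitors. Nobody knows which difference matters, so use the whole formulation for binding and washing. It should recover 27S and 20S with no Ran supplement.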